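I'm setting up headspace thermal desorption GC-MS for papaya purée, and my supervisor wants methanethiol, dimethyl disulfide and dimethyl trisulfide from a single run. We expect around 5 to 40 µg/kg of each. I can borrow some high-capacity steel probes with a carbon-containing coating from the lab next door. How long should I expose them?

I would use a different sampler. Despite the carbon, steel-cored probes can miss methanethiol completely, and such probes may make polysulfides look too abundant. Instead, hang a thin-film SPME device and one glass-jacketed PDMS stir bar above your purée in the same sealed vial. Give them about 150 minutes at 40 °C without stirring, then desorb them together. This can reach low µg/kg levels for all three, but reports from other labs vary. Check by adding just methanethiol at 10 µg/kg, which should show up without extra disulfide or trisulfide.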